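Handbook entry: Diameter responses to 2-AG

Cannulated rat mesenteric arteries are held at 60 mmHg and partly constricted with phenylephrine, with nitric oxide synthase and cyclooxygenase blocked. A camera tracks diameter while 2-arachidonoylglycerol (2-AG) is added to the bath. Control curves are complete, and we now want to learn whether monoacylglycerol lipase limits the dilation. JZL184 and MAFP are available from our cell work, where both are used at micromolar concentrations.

1. Start with 300 nM JZL184 or 30 nM MAFP. Micromolar concentrations may widen the artery themselves, imitating a stronger 2-AG response.
2. Incubate for 40 minutes, because covalent inhibition builds even at low concentrations.
3. First track constricted diameter with inhibitor alone and with vehicle for a full curve's duration. The threshold for dilation is uncertain and could differ under pressure.
4. Reduce the inhibitor if it dilates the vessel, since extra phenylephrine would only conceal its effect.
5. Once diameter holds, compare cumulative 2-AG responses, which can now be interpreted.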